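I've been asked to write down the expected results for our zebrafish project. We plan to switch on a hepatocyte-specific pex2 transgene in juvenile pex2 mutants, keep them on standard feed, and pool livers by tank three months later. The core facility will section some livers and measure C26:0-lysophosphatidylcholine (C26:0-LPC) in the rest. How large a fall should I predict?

Any figure I give would rest on a step from "this chain is being degraded again" to "this particular molecule carrying it will disappear". But each molecular pool has its own supply and removal. The bulk can drain while a small pool stays full.

Here the transgene should restore oxidation in hepatocytes, whereas the LPC also depends on phospholipid synthesis, remodeling and clearance, and possibly on tissues that remain mutant. In Pex1 mice, liver correction can bring total hepatic C26:0, histology and gene expression close to normal while C26:0-LPC stays at untreated levels for months, even in the liver. Nobody knows why, so for fish I can only suspect the same. If it holds, we could discard a working transgenic line.

I won't promise a fall, then. I'll write that total hepatic C26:0 should drop, and that C26:0-LPC may not move. To settle it, I'll split each liver homogenate, sending half for intact LPC and half for total fatty acids after hydrolysis, alongside age-matched uninduced mutants and wild types. For each marker that separates those controls, I'll report separately how much of the gap closes, next to transgene expression and histology.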